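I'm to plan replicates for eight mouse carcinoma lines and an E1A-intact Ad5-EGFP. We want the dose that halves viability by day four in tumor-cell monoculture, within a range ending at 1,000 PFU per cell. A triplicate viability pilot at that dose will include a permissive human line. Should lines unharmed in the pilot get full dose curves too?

Discarding lines for lack of a late effect gives me pause. An endpoint loses true positives when it needs steps beyond the activity being sought. In immune studies, that loses mouse lines that stay dark and alive yet express E1A, raise MHC I and CD80, and respond in animals.

But our quantity is direct killing by day four, and the pilot measures exactly that. A line unharmed at our highest dose has no halving dose in range, whether or not virus gets in.

So I'll list those lines as not killed under these conditions, and schedule three independent dose curves for each of the others.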